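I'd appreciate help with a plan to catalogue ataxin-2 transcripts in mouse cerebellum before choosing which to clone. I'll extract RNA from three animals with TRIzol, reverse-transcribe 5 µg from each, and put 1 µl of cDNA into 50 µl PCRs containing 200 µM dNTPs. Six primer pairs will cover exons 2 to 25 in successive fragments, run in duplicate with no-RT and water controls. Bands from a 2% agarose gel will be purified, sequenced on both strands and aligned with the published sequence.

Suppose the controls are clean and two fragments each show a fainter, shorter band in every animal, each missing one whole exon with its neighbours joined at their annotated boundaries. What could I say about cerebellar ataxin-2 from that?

You could say that ataxin-2 is alternatively spliced in mouse cerebellum, with two cassette exons that are each included in most transcripts and skipped in a minority.

Faint, shorter bands can be artefacts of reverse transcription or PCR, but mispriming or template switching would be very unlikely to remove exactly one exon at its annotated boundaries in all three animals. Those junctions are the signature of splicing, and your clean controls argue against contaminating DNA. Shorter products also tend to amplify more efficiently, so their faintness supports the skipped forms being the minor ones, although endpoint PCR won't give exact proportions.

Because the two events lie in separate amplicons, you will learn whether they occur in the same transcript when you sequence full-length clones. Check whether each exon's length is a multiple of three, which tells you whether skipping removes an internal stretch of protein or shifts the reading frame. I would clone the form containing both exons as the likely main transcript, then screen further clones for each skipped form.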